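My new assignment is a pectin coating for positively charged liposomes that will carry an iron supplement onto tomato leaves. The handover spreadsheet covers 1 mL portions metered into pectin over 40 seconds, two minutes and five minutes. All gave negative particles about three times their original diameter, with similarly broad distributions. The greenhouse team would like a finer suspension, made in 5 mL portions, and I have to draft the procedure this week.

It's tempting to conclude that timing has no effect, but nobody has tried anything fast. Over 40 seconds, the earliest liposomes can pick up pectin, become negative and latch onto the positive ones behind them. That could be happening about equally in every row of the spreadsheet.

My priority is therefore to get them all in nearly together. I'll measure the uncoated stock, set excess pectin stirring at 1000 rpm, and compare repeated 1 mL batches added over two minutes, over four seconds and in a single squirt. The winner needs reliably low diameter and polydispersity, backed by electron micrographs. A negative zeta potential only tells me that pectin has adsorbed.

If clumping lingers, I'll halve and double the pectin with everything else fixed. Inadequate coverage invites aggregation, yet extra polymer may make matters worse. Harder stirring and diluting the vesicles are also worth trying.

If four seconds wins, 5 mL will need 1.25 mL/s, provided the mixing keeps up. The explanation is an inference, with thin support from another polymer, so I'll verify the improvement at both volumes.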